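A biochemist assembling bacterial light-harvesting proteins with their pigment would naturally assume that ordinary buffer salt is harmless. Yet for unknown reasons it can erase an engineered protein's weak calcium-free assembly, so that calcium seems essential when it merely helps. Anything present in great excess can tip a delicate assembly, whatever it was added for.

Consider a worked case.

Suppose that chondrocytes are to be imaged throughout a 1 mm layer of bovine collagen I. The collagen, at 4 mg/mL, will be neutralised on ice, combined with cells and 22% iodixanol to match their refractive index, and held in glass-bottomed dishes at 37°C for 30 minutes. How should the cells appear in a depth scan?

Iodixanol, like the salt, is an abundant bystander, and collagen, like the pigment complex, must assemble through weak contacts. The resemblance justifies suspicion without establishing a common mechanism. Here the likely outcome is a liquid with cells settling towards the glass, for which the collagen batch might wrongly be blamed.

As little as 3% iodixanol can stop this collagen gelling, although the ability returns after dialysis. Salt can simply be reduced, but index matching needs about 22% iodixanol, so the order must change instead. Set the collagen without it for 30–60 minutes at 37°C. Then overlay isotonic iodixanol medium, exchanging it two or three times and allowing roughly an hour for equilibration. Because its effect on finished fibrils is unmeasured, first confirm that a soaked, cell-free gel holds when tilted.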